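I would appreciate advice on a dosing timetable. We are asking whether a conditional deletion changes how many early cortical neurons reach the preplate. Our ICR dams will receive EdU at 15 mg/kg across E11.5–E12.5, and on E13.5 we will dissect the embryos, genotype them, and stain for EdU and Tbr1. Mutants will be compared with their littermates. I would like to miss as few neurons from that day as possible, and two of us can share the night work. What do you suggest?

The natural first choice is an injection every four hours, and for your experiment it is the right one. Early cortical S phase lasts only a few hours, so close spacing leaves little opportunity for a progenitor to replicate unmarked.

That choice becomes dangerous when litters must be delivered and raised. Dosing so often at E11.5–E12.5 can end in near-total stillbirth or abandonment, and people who need adults should drop to four doses six hours apart. Your dissection on E13.5 comes well before either kind of loss, so you have no such reason to accept longer gaps.

Inject 15 mg/kg intraperitoneally at noon on E11.5, then at 16:00, 20:00, midnight, 04:00, and 08:00. Collect all litters at the same hour on E13.5. In matched sections, count the cells positive for both EdU and Tbr1 per unit length of preplate, and compare genotypes within litters.

Include a vehicle-injected litter and look at cortical thickness and cell death, since toxicity to the embryonic tissue could still distort your counts.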